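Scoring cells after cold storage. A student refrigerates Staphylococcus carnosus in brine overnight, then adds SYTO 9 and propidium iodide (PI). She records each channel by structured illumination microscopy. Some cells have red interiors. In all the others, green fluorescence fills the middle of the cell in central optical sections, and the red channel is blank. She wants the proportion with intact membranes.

Green counts mislead when damaged cells apparently lose their nucleic acids but retain SYTO 9 at the perimeter, where PI fails to replace it. Widefield images disguise these rings as live cells. Barring substantial extracellular PI staining, green then gives maximum survival and red minimum damage.

Here, however, the green cells are already resolved, and all have filled interiors. She should divide green cells by total cells as usual and report the intact fraction. Laboratories differ on how readily rings appear, so look at the interiors again whenever you change treatments.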